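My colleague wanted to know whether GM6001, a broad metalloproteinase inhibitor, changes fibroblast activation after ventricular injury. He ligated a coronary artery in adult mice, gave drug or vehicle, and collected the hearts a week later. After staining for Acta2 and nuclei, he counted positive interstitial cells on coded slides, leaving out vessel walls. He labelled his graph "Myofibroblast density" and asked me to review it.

The label is reasonable. Such counts mislead in resected adult zebrafish hearts, where fibroblasts turn on postnb and fn1a/b with no detectable acta2 rise, and the additional Acta2+ cells under GM6001 lack a col1a2 fibroblast reporter. His animals, however, are adult mice, whose cardiac fibroblasts do induce Acta2 after injury. Using the same inhibitor does not import the zebrafish problem. He has already excluded vascular smooth muscle, so he should average the fields within each heart, compare drug with vehicle using mice as replicates, and interpret the result as planned.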